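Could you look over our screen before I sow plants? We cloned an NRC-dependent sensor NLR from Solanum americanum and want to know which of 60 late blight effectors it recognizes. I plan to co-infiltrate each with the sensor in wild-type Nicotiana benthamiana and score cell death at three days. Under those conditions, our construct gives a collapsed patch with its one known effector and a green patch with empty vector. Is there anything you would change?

Go ahead in wild type. Some transferred sensors activate N. benthamiana's own NRC helpers without any effector, so every patch dies. Those call for nrc2/3/4 knockout plants and a donor-species NRC shown to stay quiet with the sensor. Your empty-vector patch stays green, however, and the known effector triggers death, so your sensor is both quiet and functional with the resident helpers. Infiltrate one effector per spot with the sensor, keep both controls on each leaf, and retest hits without your sensor to exclude effectors that kill by themselves.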